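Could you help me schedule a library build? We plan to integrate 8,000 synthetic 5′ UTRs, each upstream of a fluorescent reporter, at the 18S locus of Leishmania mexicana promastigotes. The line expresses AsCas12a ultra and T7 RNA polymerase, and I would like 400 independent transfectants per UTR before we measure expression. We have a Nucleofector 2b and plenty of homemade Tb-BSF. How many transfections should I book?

Move this build into the Lonza Basic Parasite Nucleofector kit protocol. In your line it produces about 20-fold more transfectants per cell than Tb-BSF, reaching roughly 1%. Staying with your buffer would mean electroporating twenty times as many cells, even with Cas12a cutting. Which difference is responsible is unsettled, so copy the reagent, cuvette and volume together.

1. Linearize the donor pool. Arms of 350 nt, as in pTB105, are sufficient.
2. Per cuvette, mix 10 µg of donor with 10 µg of T7-driven crRNA-4 template in 20 µL of ultrapure water. Keep that exact guide, since a neighboring one can be hundreds of times worse.
3. Add this to 10⁸ cells in 100 µL of kit reagent, and pulse once with X-001 in the kit's cuvette.
4. Immediately plate limiting dilutions from the first cuvette for selection. Efficiency is −ln(fraction of empty wells) divided by input cells per well.

You need 3.2 million transfectants, and the cuvette count is that number divided by (10⁸ × efficiency). At 1%, this rounds up to four. Book one pilot and four production cuvettes, adjust to your measured rate, and sequence the pool to check representation before measuring expression.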